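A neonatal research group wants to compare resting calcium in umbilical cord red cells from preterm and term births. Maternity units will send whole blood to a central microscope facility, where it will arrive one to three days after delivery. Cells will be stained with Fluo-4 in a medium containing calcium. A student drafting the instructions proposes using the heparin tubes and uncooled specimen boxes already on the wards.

**1. How could the proposal distort the comparison?**

Red cells left warm consume their glucose, lose ATP and admit calcium more readily. Slow deliveries would tend to look calcium-rich regardless of gestational age. Uncooled EDTA offers no rescue, since binding plasma calcium does nothing to keep the cells fueled.

**2. What should the instructions say, and why?**

They should say to fill a citrate-phosphate-dextrose-adenine (CPDA) tube to its stated volume, refrigerate it immediately and dispatch it unfrozen at 4°C with a similarly handled healthy control. Cold conserves fuel, and CPDA provides a reserve. Temporary chelation has little effect on the baseline, provided the facility washes and stains with calcium and glucose and waits for a steady signal.

**3. Can the group assume that three days is safe?**

No, because the evidence is slight, other laboratories do not all agree, and cord cells may behave differently. The group should test preterm and term samples fresh and after 24, 48 and 72 hours of mock transport, checking hemolysis too. It should divide each result by its fresh value and reject delays whose drift could obscure the group difference.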